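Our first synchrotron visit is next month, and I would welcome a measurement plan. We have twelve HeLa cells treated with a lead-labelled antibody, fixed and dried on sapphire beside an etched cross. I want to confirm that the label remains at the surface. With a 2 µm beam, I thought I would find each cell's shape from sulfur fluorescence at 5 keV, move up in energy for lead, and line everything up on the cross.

Your overlay will combine two separate irradiations, each showing the cell as it was at that time. Cells have appeared to shrink during 5 keV mapping even after fixation and drying, possibly because the dose is higher at that energy. In your proposed sequence, antibody on a contracted surface could appear inside the old outline. The cross would correct stage drift but could not restore the cell's shape.

**The essential change is to complete all twelve lead maps before these cells see the 5 keV beam.**

1. Take a micrograph of each unexposed cell. Set focus and dwell on other cells, particularly at low energy.
2. Use the lowest energy that excites your label well. For lead, 14 keV works.
3. Collect the twelve lead maps with a full spectrum per pixel. Should these already show the cell edges, omit the low-energy run.
4. Only then map at 5 keV, dwelling no longer than a clear outline requires. Shrinkage remains possible during this pass.
5. Repeat the micrographs and compare lengths and widths. Inspect the maps for warping in the slow scan direction.
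6. Fit the spectra and align on the cross. Compare the outline with a native element in the 14 keV data, such as zinc. If the edges differ by more than about 2 µm, cut the dose or rely on the first scan or first micrograph for the boundary.
7. Correct for Pb Mα (2.35 keV), which contaminates S Kα (2.31 keV). On a sulfur-free lead standard, find k, the apparent sulfur signal at 5 keV divided by Pb Lα at 14 keV. With consistently normalised counts, corrected sulfur equals apparent sulfur minus k × Pb Lα. Apply this only where the maps coincide, and otherwise use a phosphorus outline.

The shrinkage is a qualitative observation, and other groups' experience varies. Map one spare cell twice to see how yours behave, especially if you move to much lower doses or cryogenic samples, where order may be less important.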